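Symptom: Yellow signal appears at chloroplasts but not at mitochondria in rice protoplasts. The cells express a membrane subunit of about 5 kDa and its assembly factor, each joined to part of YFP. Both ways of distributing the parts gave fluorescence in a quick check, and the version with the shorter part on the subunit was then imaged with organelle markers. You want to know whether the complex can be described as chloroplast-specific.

The usual first move is to raise detector gain, but that cannot reveal a complex that never arrived. Even the short fragment may mask mitochondrial targeting while leaving chloroplast delivery intact. Retrieve the swapped pair and image both versions with your entire marker set, as both can fluoresce in different places. Then retag the subunit at its other terminus and transfect a range of DNA amounts, beginning low. Any of these three changes may alter the distribution. Record each outcome, and check untagged protein before claiming chloroplast specificity.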